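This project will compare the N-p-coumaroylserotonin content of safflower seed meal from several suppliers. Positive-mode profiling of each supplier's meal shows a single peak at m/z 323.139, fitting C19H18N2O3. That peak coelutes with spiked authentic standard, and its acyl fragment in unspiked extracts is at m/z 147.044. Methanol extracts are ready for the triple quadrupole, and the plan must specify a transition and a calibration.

These spectra arise when the protonated amide breaks, leaving an acyl ion that shows how the oxygens are divided between its halves. Tuning on a standard fails when the sample holds an isomer divided differently, as in beer from Fusarium culmorum-infected malt, where this precursor gives cinnamoyl at 131.050 and carries the extra oxygen on its amine. The safflower peak already gives coumaroyl at 147.044 and elutes with the standard. We will therefore optimize 323.1 → 147.04 on authentic coumaroylserotonin, calibrate against it as usual and report concentrations under that name.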